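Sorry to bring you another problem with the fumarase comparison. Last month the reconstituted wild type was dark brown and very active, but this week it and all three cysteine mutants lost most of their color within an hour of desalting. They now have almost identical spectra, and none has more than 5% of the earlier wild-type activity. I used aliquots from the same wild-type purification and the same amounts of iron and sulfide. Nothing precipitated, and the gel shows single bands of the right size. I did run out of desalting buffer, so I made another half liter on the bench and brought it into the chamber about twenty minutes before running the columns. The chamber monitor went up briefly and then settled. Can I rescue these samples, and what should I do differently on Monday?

Oxygen in the new buffer most likely destroyed the clusters. Half a liter cannot deoxygenate in twenty minutes, and the monitor only reads the atmosphere.

Rescue is worth trying, starting with wild type. Exchange into anoxic buffer, incubate with 5 mM DTT for 30 minutes, then reconstitute with four to six equivalents each of ferrous iron and sulfide and desalt. If activity returns, treat the mutants likewise, but use fresh aliquots for the final comparison.

For Monday, sparge the buffer with nitrogen or argon for an hour or two, then stir it loosely capped in the chamber at least overnight. Add DTT fresh and equilibrate the columns with five column volumes. Run wild type first, and commit the mutants only if it holds its color and activity for an hour.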